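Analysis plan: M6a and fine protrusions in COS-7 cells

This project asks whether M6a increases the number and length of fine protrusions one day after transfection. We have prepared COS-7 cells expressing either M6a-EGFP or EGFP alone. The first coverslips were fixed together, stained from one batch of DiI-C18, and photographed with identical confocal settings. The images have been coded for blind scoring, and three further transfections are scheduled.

Trace the protein's own tag, and compare it with EGFP fused to a membrane protein that reaches the surface without making tubules. DiI can leave the narrow M6a tubules partly or wholly unlabeled. Since these occur mainly in one group, identical staining and blind scoring can still underestimate the effect. Free EGFP must be replaced because fine tubules hold too little cytoplasm for a fair comparison.

Next, decide whether fixed cells are usable. Record tag-channel counts and lengths in both groups while alive and again after fixation. If either decreases, collect the remaining data live with brief, low-light exposures. Fixation can shorten protrusions or cost about half of them, and its effect on M6a tubules has not been quantified.

Should a common stain be required, switch both constructs to mCherry and use NBD-C6-sphingomyelin, which labels tips better but shares the EGFP channel. Fix for 30–60 minutes in 4% paraformaldehyde, apply 5 µM stain in PBS for 1–3 hours at room temperature, and wash gently without detergent.

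Admit stain-based measurements, including the existing DiI images, only after independent tracing of both channels. Detection is the stain count divided by the tag count. Coverage is stained length divided by tagged length in matched tubules, with particular attention to the longest. Neither may fall below one by more than repeat-tracing error. Otherwise, replace the label or optimize and recheck. These ratios estimate an undercount known only qualitatively from one protein, but they cannot detect fixation losses.

Score protrusions exceeding 5 µm in about 30 cells per construct in each transfection. Save every length and tally loose fragments separately. Scan quickly and compare successive frames for movement. Apply antibodies only to fixed cells, since live tubules can collapse. Avoid calling the structures filopodia, as they may be retraction fibers.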